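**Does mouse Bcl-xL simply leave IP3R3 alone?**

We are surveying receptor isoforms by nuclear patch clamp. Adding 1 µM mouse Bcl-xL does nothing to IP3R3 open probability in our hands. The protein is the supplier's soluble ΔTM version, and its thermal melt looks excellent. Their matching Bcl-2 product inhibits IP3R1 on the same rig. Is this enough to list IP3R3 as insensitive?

**Best answer**

Not yet. ΔTM means that the membrane anchor is missing. Purified Bcl-2 tolerates that loss, but it can abolish Bcl-xL's inhibition of IP3R1. Your melt does not help, since the shortened protein can be very stable and still inactive.

1. Make full-length Bcl-xL your main reagent. This is the most important change. An N-terminal His6 tag can stay on.

2. Verify the tail by intact mass or isoelectric focusing. E. coli can clip it, and neither the tag nor routine SDS-PAGE will warn you. If it is clipped, try purification from inclusion bodies or cell-free synthesis with nanodiscs.

3. Test activity on dye-loaded liposomes with 100 nM Bax and 20 nM cBid or Bim. Titrate about 8–500 nM Bcl-xL and divide each release value by release without Bcl-xL. Expect good protein to work at tens of nanomolar. The truncation may need 5–10 µM, so go higher before calling it inactive.

4. Find a submaximal IP3 concentration from your own recordings, because strong activation can hide inhibition. For IP3R1, a starting point is 1 µM IP3 with 200 nM free Ca²⁺ and 5 mM ATP. Also look for sensitization near threshold, around 100 nM IP3. Adjust both for IP3R3.

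5. Compare 0.1, 0.3 and 1 µM full-length protein with vehicle and ΔTM. Keep purified anchorless Bcl-2 on IP3R1 as your positive control. If full-length Bcl-xL works and ΔTM does not, the anchor is required under your conditions.

6. Check any inhibition with full-length K87D, which should leave IP3R1 near baseline. This mutant is less stable and severalfold weaker against Bax, so confirm that it still protects liposomes.

The channel evidence is thin and concerns IP3R1, so IP3R3 could really be insensitive. Whether Bcl-xL inhibits or sensitizes also remains disputed, and these recordings will not establish what the anchor does in cells.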